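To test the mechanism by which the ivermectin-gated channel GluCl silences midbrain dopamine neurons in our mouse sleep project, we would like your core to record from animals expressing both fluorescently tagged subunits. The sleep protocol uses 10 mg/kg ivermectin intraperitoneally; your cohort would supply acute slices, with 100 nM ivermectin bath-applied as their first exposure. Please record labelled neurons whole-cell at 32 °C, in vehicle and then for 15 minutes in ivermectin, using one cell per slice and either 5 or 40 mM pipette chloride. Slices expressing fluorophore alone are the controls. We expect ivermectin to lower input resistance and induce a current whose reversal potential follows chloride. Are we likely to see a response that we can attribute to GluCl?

Let's start with what else ivermectin does. It can act on native GABA-A, glycine and P2X4 receptors, and the first two would also give a current that follows chloride. So reversal alone can't identify GluCl. But your fluorophore-only slices have those receptors and get the same drug, which covers that, along with drift over 15 minutes. The vehicle period covers the solvent.

Ivermectin also lingers in tissue and opens GluCl almost irreversibly, so prior dosing could leave little response to measure. These animals haven't had the 10 mg/kg dose, though, and one cell per slice keeps each baseline fresh. The same greasiness makes it stick to tubing and chambers, and a fresh slice doesn't protect against that. Carry-over could start opening channels during the next baseline.

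Then there are the tags, which could affect the channel, but GluCl tolerates fluorescent insertions in its intracellular loop, and you're supplying both subunits. I'd expect 100 nM to activate it over several minutes, although deeper cells may not reach a plateau. You don't need a plateau for this question.

What about the pipette chloride? Assuming about 130 mM outside, 5 and 40 mM give reversals near −86 and −31 mV. The high-chloride cells may therefore depolarise, but that's consistent with the mechanism. Chloride transport and imperfect dendritic clamp could shrink the 55 mV separation, though hardly erase it. Dialysis could also open ATP-sensitive potassium channels in dopamine neurons, lowering resistance with a reversal close to your low-chloride value. That current wouldn't shift with chloride, however, and it would appear in the controls.

So yes, I'd expect a response, and a chloride-dependent conductance exceeding that in the controls would be attributable to GluCl. Let's record as planned, cleaning the chamber and replacing the ivermectin-exposed tubing between slices.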